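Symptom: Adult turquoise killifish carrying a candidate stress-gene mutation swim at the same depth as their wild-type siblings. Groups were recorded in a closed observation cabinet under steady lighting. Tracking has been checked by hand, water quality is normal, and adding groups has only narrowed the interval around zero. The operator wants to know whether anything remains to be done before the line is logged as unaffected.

Repeat the comparison with the tank uncovered in the middle of the room, alongside cabinet runs. Shelter can erase severe bottom-dwelling in one mutant and reveal surface-dwelling in another, all without shifting wild types. Match tank, water depth and brightness, and counterbalance the order. Score top, middle and bottom occupancy per group, then compare the genotype differences between arrangements. Log a negative only if both exclude a meaningful effect. This advice rests on limited zebrafish evidence, so also check whether covering the killifish's home tanks changes their depth.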